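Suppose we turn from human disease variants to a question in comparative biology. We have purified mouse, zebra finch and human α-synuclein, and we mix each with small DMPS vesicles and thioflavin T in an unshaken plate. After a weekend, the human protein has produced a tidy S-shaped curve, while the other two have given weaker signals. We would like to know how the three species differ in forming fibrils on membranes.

Most people would rank Monday's readings and clear the bench. Yet on DMPS, a single substitution in the human protein can bring 200 to 300 hours of silence or temporary plateaus, followed by fluorescence 50 or more times that of wild type. The apparent loser may simply be late.

We cannot assume those timings for other species, so we begin with a long pilot. We seal the plate, add 0.01% sodium azide, and plan for 600 hours, treating 400 as the minimum. We hold the human plateau below one percent of the detector's range to leave space for a surge. The last transition of the slowest protein then sets the length of future experiments, and if anything is still climbing, we keep going.

We also take a starting circular dichroism spectrum, followed by spectra and electron micrographs at 200, 400 and 600 hours, because structure can evolve while the dye reports nothing new. Finally, we compare species at several equal ages. To learn how much protein aggregated, we measure what remains soluble, as brightness cannot tell us.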